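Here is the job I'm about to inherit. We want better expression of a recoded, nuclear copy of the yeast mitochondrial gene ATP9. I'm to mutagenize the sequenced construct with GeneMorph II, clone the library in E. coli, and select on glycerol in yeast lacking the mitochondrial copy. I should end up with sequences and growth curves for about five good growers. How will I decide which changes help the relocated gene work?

Ordinarily I'd count recurrences and back the mutation found in every grower, but that count also rewards anything that was abundant before selection. One change can dominate such a library from the start and appear in five otherwise different winners while contributing little. Having the construct's sequence doesn't settle what the library contains.

I'll therefore save some of the transformant pool destined for glycerol, plate it on glucose, and sequence about four random colonies. Finding the winners' shared change there would mark it as probable background. In that case I'd pursue their unshared changes first, particularly different substitutions with similar chemistry in one segment. Not finding it would leave it a candidate, with more colonies to sequence before I could call it enriched.

Then I'll remake each candidate, including the shared one, alone in a sequence-verified construct and compare growth on glycerol with that parent. Any unshared change that disappoints gets retested with the shared change present, against the shared change alone. I'll carry on with those that improve on their own control.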